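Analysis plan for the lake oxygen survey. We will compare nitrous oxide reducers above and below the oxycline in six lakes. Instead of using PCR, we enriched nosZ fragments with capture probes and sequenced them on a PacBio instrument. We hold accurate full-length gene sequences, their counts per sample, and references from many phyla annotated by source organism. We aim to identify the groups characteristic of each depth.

The target, nosZ, has clades that span phyla, and long reads do not remove that conflict. Plain lineages could split classifier votes, leaving many OTUs named only Bacteria. We will therefore place each reference copy on a protein tree and prefix every rank with its clade (`CladeX_Bacteria;CladeX_Phylum;` through genus), allowing votes to pool. We will report clades with their deepest supported taxa, checking accuracy, which remains unproven, on held-out references. OTUs will come from OptiClust, initially at 97%, because greedy clustering can merge distinct variants and conceal differences between depths.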